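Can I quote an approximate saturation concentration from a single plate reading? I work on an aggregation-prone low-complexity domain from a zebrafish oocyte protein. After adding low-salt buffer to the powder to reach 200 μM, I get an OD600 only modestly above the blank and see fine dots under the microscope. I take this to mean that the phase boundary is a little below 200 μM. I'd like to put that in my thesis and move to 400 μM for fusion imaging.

Turbidity reflects droplet size as well as droplet number, so a low reading cannot place you near the boundary. Far above saturation, a sticky domain can get stuck as fine, weakly scattering droplets that do not fuse. Going to 400 μM could make that worse.

Mix a fresh sample one to one with the same buffer and follow it for several minutes. If the boundary really is just under 200 μM, the dots should dissolve. If they swell and the well gets cloudier, you were well past it.

Next, use microscopy to find the lowest concentration with droplets, and ascend in twofold increments. Keep sample age and final pH equal, as the powder brings acid with it. Choose your imaging condition by droplet size and how often contacts become mergers. Expect any window to be narrow and at modest concentration. Track thioflavin T before calling the dots aggregates, and film during its lag phase.

Support for this pattern is limited to one tagged TDP-43 construct, so check it in your own buffer before quoting anything.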